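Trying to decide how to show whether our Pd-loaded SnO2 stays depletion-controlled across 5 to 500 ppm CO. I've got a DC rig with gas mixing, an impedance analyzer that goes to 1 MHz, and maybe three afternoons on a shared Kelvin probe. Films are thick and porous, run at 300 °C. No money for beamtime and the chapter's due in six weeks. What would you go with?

I'd make DC resistance the backbone and spend the Kelvin afternoons measuring work function and resistance simultaneously. A power law alone won't prove depletion control, but the relation between those two tests it well.

On the DC rig, stabilize overnight at 300 °C, then run 5, 10, 20, 50, 100, 200 and 500 ppm on two or three films, allowing about 30 minutes per step or until steady. Do this in dry air and at your working humidity. Then measure the settled resistance in pure nitrogen as an approximate flat band reference. If resistance at 500 ppm CO in air stays well above it, you have good evidence that depletion survives. Do nitrogen last because it can alter the Pd, and check for leaks, since trace oxygen raises the reference.

Use the first Kelvin afternoon for five concentrations in dry air, the second for another film, and the third as a spare. Plot work function change against ln(R/R₀), with R₀ measured in air. Depletion control with constant electron affinity gives a slope of kT, which is 49 meV, or 114 meV per decade. A bend toward twice that at high CO suggests accumulation, especially if it occurs near the nitrogen resistance. A bend elsewhere more likely reflects surface dipoles, which is why you should keep these runs dry.

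Settling will eat your afternoons, so ask to mount and purge the night before, and return to air between steps to track drift. Also check the film temperature at 500 ppm, since CO burning on Pd can warm it.

Give impedance one day, sweeping 1 Hz to 1 MHz at about 50 mV in air, 5 and 500 ppm, mainly to check for electrode contributions. If the Kelvin probe falls through, combine that with the nitrogen reference and CO series at two more oxygen levels. That supports "consistent with depletion control," and either route leaves you three weeks to write.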